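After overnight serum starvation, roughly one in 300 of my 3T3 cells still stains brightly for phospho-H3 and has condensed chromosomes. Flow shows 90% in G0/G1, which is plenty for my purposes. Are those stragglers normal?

Yes, that's normal. Bright phospho-H3 with condensed chromosomes marks mitotic cells, and serum starvation never arrests the whole population. One in 300 is about 0.3%, compared with roughly 2 to 4% in growing 3T3 cultures, and fits well with 90% in G0/G1. You can carry on with the same protocol.

The stragglers only matter if phospho-H3 is also your experimental readout:

- For imaging or flow, exclude them by chromosome morphology or by gating out the bright 4N cells, since they can skew the mean intensity.
- For blots, expect a basal band from them, and keep plating density and starvation time consistent so that it stays steady.

They also give you a handy positive control for staining on every coverslip.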